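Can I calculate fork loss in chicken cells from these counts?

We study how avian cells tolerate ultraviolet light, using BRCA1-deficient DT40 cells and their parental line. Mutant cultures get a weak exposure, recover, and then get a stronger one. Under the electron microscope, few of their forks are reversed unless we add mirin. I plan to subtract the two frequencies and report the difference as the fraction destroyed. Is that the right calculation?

The subtraction could overstate destruction. Your first exposure may encourage PRIMPOL repriming, which competes with reversal. MRE11 acts on the gap-forming route as well, so mirin may add reversed forks that otherwise would never have existed. This idea is unproven and rests on few cell lines, so test it in DT40.

Start with fibers under your exact irradiation schedules, measuring the tract labeled before the challenge on two-color molecules. Establish that the strong exposure alone gives mirin-sensitive shortening, then ask whether pre-exposed mutants still shorten. Next, count reversal in parental cells with and without pre-exposure, omitting mirin. Their protected forks reveal changes in formation, although you will need replicates to see a small decline.

Score internal daughter-arm gaps throughout, excluding junction gaps, and confirm them with S1 nuclease.

If mirin rescues both short tracts and reversal, degradation is supported. If tracts stay long while gaps rise and parental reversal falls, formation is probably suppressed, though fibers overlook slight resection. Removing PRIMPOL should then restore degradation in mutants, while overexpressing it should reduce parental reversal.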